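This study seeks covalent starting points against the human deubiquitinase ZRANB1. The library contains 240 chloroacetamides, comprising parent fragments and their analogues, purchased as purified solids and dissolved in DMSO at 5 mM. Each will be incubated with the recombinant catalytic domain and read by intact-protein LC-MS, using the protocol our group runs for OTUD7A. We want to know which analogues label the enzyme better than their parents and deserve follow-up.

The standard screen is appropriate. ZRANB1 can lose its intact-protein signal when hydroxylamine, used to destroy leftover activated ester in crude reaction mixtures, carries into the assay. With such mixtures, a protocol that suits a relative would first need a tolerance test. These compounds are purified solids dissolved in DMSO, so there is no ester to destroy and no hydroxylamine enters the wells. We will proceed without a quench comparison.

1. We will prepare the protein at 1 µM in 25 mM HEPES pH 7.5 and 50 mM NaCl, and confirm that it gives a clear spectrum at the expected mass.

2. Each stock will be diluted a hundredfold into protein, giving 50 µM compound and 1% DMSO. Every plate will carry DMSO-only wells and the relevant parent fragments.

3. Plates will stand for 24 hours at 4 °C before LC-MS. All spectra will be deconvoluted with the same settings, and failed injections will be repeated.

4. We will assign adducts by the expected shift, which is the compound's mass minus about 36.5 Da for loss of hydrogen chloride. Percentage labelling is 100 times the single-adduct intensity divided by the summed intensity of unmodified and all modified protein.

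5. Compounds that add to the protein twice or more will be excluded. Any other analogue will count as a hit if its labelling exceeds that of its parent at the same concentration.

6. Hits will be ranked by labelling and repeated from freshly dissolved solid, after a check of identity and purity.

7. Confirmed hits will go on to competitive profiling in lysate. Stronger labelling can simply reflect greater reactivity or lipophilicity, so selectivity needs its own measurement.

We will report each analogue's mass shift and labelling beside those of its parent, and advance the compounds that label once, reproducibly and selectively.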